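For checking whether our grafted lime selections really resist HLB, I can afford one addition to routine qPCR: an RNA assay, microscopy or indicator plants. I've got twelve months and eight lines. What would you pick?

I'd pick indicator plants. Grafting onto a susceptible host tests whether your limes carry live, transmissible CLas, which is the main thing routine qPCR can't tell you. Twelve months is enough for a provisional call, provided your selections have already been exposed for six months or so and you can get clean indicators now.

Use sweet orange seedlings of about pencil thickness. I'd aim for three source plants per line and three indicators per source, making 72, plus six grafted from a similarly challenged susceptible lime and six from healthy material. Choose sources with confirmed positive rootstocks or inoculum grafts, since a failed challenge looks just like resistance. If space is tight, drop lines with consistently high leaf titres, as these are at best tolerant. Don't drop any on stem Ct alone. On infected stocks, resistant Australian lime hybrids can have negative leaves but positive stems, even at the tip, probably from bacteria or their DNA carried up from the stock.

Put three buds or short budsticks on each indicator, taken from different mature shoots well above the union, and test the adjoining stem and leaves separately by qPCR. Check the grafts at three to four weeks and replace failures, then cut the indicators back to force a flush. Keep them free of psyllids at around 22 to 28 °C, because prolonged heat suppresses CLas. Test midribs from the indicators' own newly matured leaves at four, seven and ten months, adding fibrous roots at the end.

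Transmission shows that a line carries viable bacteria, though it may still be partially resistant. Consistently negative or low leaf titres with no transmission, while the susceptible lime transmits readily, are good evidence of resistance. Record graft survival by line, because poor take can give the same result, and compare growth with uninoculated plants if you have them. As a last check, cut source scions and controls to 5 cm above the union and test new leaves a month later, since regrowth draws bacteria upward.

I'd switch to the RNA assay if your plants are only now being inoculated, or you lack contained greenhouse space. It gives quick evidence of active bacteria, but needs DNase treatment and controls without reverse transcriptase, and becomes inconclusive at very low titres. Microscopy is too insensitive here, and is better for studying phloem damage.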